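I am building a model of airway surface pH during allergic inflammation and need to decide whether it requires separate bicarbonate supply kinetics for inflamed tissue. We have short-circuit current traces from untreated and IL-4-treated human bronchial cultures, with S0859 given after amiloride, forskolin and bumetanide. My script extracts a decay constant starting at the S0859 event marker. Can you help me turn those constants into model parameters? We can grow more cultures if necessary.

Start by measuring the S0859 response under CFTR block, separately for untreated and IL-4-treated cultures. Use amiloride, CFTRinh-172, forskolin and bumetanide before S0859 or vehicle, and log the peak, duration and settling level.

Your model choice depends on this because S0859 causes a short-lived increase in current that your script folds into the decay. It outlasts CFTR inhibition and is reduced by CaCCinh-A01, which tentatively implicates calcium-activated chloride channels. IL-4 boosts calcium-activated currents roughly tenfold and could enlarge it. Identical bicarbonate kinetics could therefore yield different fitted constants. Unless your controls match vehicle, obtain new estimates.

For each condition, establish the smallest apical CaCCinh-A01 exposure, in concentration and time, that removes the increase. It must also leave the forskolin current undiminished, because it can inhibit CFTR. Drop it if it fails either test.

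Next, record with amiloride, the blocker if it qualified, forskolin and bumetanide. Wait for stability before basolateral S0859, and use CFTRinh-172 last to locate zero CFTR current.

Have the script fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the ending current and A is the amplitude. Suppressed traces can be fitted after mixing. For the others, skip the duration measured for that condition. You could also subtract its baseline-corrected control, provided the control returns to baseline. This is inexact because CFTR block changes the chloride driving force, and a control that finishes lower would take real inhibition away with it.

Accept τ only if later windows and alternative corrections agree. If the increase conceals most of the decline, constrain the model with plateau inhibition alone, which should be little affected.

Consider separate kinetics only if a difference survives these checks. Even then, the procedure is unvalidated for kinetics and τ includes drug access, so 1/τ is not a transporter rate. Also keep a carbonic anhydrase source in the model, since the remaining current still depends partly on bicarbonate.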